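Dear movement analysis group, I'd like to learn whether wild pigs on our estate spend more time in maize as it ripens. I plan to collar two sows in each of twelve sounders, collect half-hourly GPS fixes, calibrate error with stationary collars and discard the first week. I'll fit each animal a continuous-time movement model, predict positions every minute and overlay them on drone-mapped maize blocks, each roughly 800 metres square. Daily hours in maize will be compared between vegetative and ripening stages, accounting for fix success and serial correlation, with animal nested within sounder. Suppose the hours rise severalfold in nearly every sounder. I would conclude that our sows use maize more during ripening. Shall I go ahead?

A collar gives us a position every half hour when it can reach satellites, and the minutes between are supplied by the model. So we should imagine sows whose use of maize never changes and ask whether that process could manufacture a severalfold rise.

Interpolation is the first candidate, because a predicted path can cut across a field the animal walked around, or miss a brief visit. That would be serious for narrow strips. These blocks are about 800 metres across, though, and a sow feeding or resting there for hours should leave several real fixes inside. The minute-by-minute predictions add no independent information, but we are only summing them into daily hours. Location error, at a rough estimate of ten to thirty metres, is also small beside a block. Sows bedding along an edge could be misassigned, but error is calibrated, and this is unlikely to multiply the hours in nearly every sounder.

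Next comes the canopy, which changes with crop stage. Tall maize might cause missed fixes, but that would tend to hide time in ripening fields, working against the rise, and fix success is already accounted for. Disturbance after capture could depress the early baseline, which discarding the first week largely addresses. Sows travelling together could exaggerate our evidence, but nesting them within sounders handles that dependence.

Finally, ripening coincides with changes in cover, other foods and perhaps hunting. Any of these might explain why pigs enter maize, but they would still be spending more time there. We are claiming greater use during that period, which does not require showing that grain attracts them or that they eat it.

I would go ahead as planned. Given a rise that large and consistent, I am confident that the risk of a tracking artefact explaining it is small.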